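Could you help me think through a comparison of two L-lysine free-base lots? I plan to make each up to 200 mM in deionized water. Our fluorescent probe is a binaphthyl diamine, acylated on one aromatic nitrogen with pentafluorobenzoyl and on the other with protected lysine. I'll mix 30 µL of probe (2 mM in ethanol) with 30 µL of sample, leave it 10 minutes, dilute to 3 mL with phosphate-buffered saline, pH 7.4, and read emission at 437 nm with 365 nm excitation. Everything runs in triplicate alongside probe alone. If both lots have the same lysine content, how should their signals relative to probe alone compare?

The emission at 437 nm reports the state of the binaphthyl fluorophore after exposure to the sample. Any change relative to probe alone may reflect interaction with lysine itself, the alkaline conditions that lysine creates, or both. During incubation, 1 mM probe meets 100 mM lysine at roughly pH 10. Two free-base lots of equal content supply the same amine concentration and essentially the same pH, so either route should proceed equally in both.

The diluting buffer could affect the signal by changing the protonation or stability of the emitting species. After dilution, 2 mM lysine sits in roughly 10 mM phosphate, assuming ordinary PBS, and could raise the pH by several tenths of a unit. That might influence the absolute intensity, but creating a difference between lots would require them to end up at different pH values. They bring the same base load into the same buffer, so the shift is shared. Any slow change after dilution is also shared if the reading delay is the same.

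A fluorescent or absorbing impurity could add to or hide the signal in one lot. Lysine itself absorbs negligibly at 365 nm, and the samples are diluted a hundredfold, so a contaminant would have to be strongly coloured or fluorescent to compete with 20 µM probe. Nothing suggests one here, and a sample blank without probe would reveal added fluorescence. If lysine were absent and nothing reactive replaced it, the signal would stay at the probe-alone level, although another base could mimic some of the response.

The two lots should therefore give the same signal relative to probe alone, most likely a similar enhancement, with a lot-to-lot ratio near 1 within replicate scatter. That is the expected result for equal lysine content. Turning the agreement into a numerical limit on any content difference would take a short dilution series showing how steeply the response changes near 200 mM.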